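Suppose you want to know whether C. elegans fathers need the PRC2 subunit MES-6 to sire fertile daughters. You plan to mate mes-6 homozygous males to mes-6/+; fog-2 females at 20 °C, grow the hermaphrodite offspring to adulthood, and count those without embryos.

Would fertile heterozygous daughters demonstrate zygotic rescue?

No. For the partner subunit MES-3, homozygous mutant fathers sire mostly sterile hermaphrodites, heterozygotes included, with mes-3/+; fem-2(ts) mothers. Both maternal mutations are reportedly needed.

Which positive control belongs alongside?

Cross mes-3(bn35)/+; fem-2(b245ts) mothers, feminized by development at 24 °C, to homozygous mes-3 males, using heterozygous males for comparison. Rear offspring at 15 °C.

Does this carry over to mes-6?

That is unproven. Start with the equivalent mes-6 mothers and the same temperatures, and interpret fertility only once the mes-3 control works.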